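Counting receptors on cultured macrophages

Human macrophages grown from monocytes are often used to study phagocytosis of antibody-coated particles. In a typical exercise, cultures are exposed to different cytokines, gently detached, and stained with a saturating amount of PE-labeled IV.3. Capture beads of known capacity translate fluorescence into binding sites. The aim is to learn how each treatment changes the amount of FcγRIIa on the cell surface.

Saturating IV.3 also recognizes FcγRIIb, which cytokines can regulate, so an apparent rise in IIa may belong to IIb. Generic Fc block does not prevent this, and dilution undercounts IIa. In every measurement tube, treat chilled cells in azide buffer with a validated Fc block, then with unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. Add IV.3 without washing. Because laboratories report differing results, verify the effect on blood cells: 2B6 should reduce B cell staining almost to background while preserving monocyte staining.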